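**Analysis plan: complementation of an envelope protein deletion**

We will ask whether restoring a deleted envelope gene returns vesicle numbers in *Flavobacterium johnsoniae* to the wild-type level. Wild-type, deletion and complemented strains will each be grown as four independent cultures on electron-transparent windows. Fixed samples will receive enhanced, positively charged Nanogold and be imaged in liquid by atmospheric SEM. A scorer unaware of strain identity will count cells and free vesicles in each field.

Counting directly from gold-labeled samples is the obvious approach, but it leaves released vesicles indistinct while displaying cells clearly. A strain that still sheds heavily could then look rescued. We will therefore make vesicles countable by adding the whole modified NCMIR counterstain.

**Preparation.** Overnight cultures will be processed in place in a fume hood, at room temperature unless specified. Double-distilled water rinses will separate labeling, enhancement and staining treatments.

1. Fixation will last 30 minutes in 0.1 M phosphate, pH 7.4, containing 1% paraformaldehyde and 3.5% glutaraldehyde.
2. Labeling with 6 µM positively charged 1.4 nm Nanogold will last 20 minutes, followed by 10 minutes of enhancement.
3. After a wash in 0.15 M cacodylate with 2 mM calcium chloride, pH 7.4, samples will spend 20 minutes in that buffer containing 2% osmium tetroxide and 1.5% potassium ferricyanide.
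4. Filtered 1% thiocarbohydrazide will follow for 20 minutes, and then 2% aqueous osmium tetroxide for 30 minutes.
5. Samples will remain in 2% uranyl acetate overnight at 4 °C.
6. They will receive 0.4% lead citrate for 2 minutes before imaging in glucose solution.

**Outcomes.** Each culture will contribute one value for vesicles per cell and one for vesicles per area. These reflect material retained near the window and do not measure total release. Counterstained wild-type cells show almost no vesicles, making a general processing artifact unlikely, although extra blebbing of a fragile mutant membrane cannot be excluded.

**Controls and decision.** Before accepting any low count, we will image a known vesicle-rich strain with and without counterstain, and examine a stained medium-only blank. Particles in the blank, or an absence of vesicles under both preparations, will trigger negative-stain TEM. Once the controls pass, we will judge complementation solely from counterstained samples.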